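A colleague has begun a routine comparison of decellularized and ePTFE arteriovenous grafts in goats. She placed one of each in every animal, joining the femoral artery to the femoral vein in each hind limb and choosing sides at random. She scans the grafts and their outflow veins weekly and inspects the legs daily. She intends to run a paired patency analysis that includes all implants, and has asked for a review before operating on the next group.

Her design can continue unchanged. Paired shunts become a danger to the brain when both empty into the jugulars, where stenosis on both sides can obstruct drainage from the head and cause edema. Hers empty into the femoral veins, so that mechanism is absent and gives no reason to use one graft per goat. Accounts of the neck complication vary between labs, and anyone using that site should check for it by imaging both jugulars. Here, pairing saves animals, her scans already cover local stenosis, and the planned analysis is appropriate.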